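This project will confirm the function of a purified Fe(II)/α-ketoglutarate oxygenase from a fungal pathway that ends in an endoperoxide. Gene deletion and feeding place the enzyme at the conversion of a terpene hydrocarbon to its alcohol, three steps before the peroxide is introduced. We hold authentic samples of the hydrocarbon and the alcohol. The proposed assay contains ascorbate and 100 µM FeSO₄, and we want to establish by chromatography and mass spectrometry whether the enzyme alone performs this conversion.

Product peaks in this assay arise when enzyme-bound iron activates oxygen, converts α-ketoglutarate to succinate and oxidizes the substrate. The product then sits in the mixture until the quench, so the chromatogram also reflects anything that happens to it in solution.

That matters when the product is an endoperoxide. Free Fe(II) can split its O–O bond and generate an isomer of the same mass, which is why such enzymes are first assayed without an iron supplement. Here, however, the step converts a hydrocarbon to an alcohol. Neither has an O–O bond, and the later peroxide-forming enzyme is absent. We will therefore add iron as usual, which helps keep the active sites filled.

1. We will mix about 10 µM enzyme with 250 µM substrate, 2.5 mM α-ketoglutarate, 4 mM ascorbate and 100 µM freshly dissolved FeSO₄ in 50 mM Tris-HCl at pH 7.5.
2. Reactions will run at 30 °C for 2.5 hours in capped vials with ample air, with additional vials stopped earlier.
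3. Controls will lack either enzyme or α-ketoglutarate. Another will contain 1 mM EDTA in place of the iron, bearing in mind that tightly held metal may escape chelation.
4. We will stop the reactions by extraction into ethyl acetate without acid and analyze them by GC-MS, which suits these nonpolar compounds.
5. We will look for a gain of one oxygen atom, nominally 16 Da, and compare the retention time and fragmentation with those of the authentic alcohol, including by coinjection.
6. If the match is ambiguous, we will scale up the same supplemented reaction for NMR.

We will assign the hydroxylase function if the product matches the standard and its formation requires both enzyme and α-ketoglutarate.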